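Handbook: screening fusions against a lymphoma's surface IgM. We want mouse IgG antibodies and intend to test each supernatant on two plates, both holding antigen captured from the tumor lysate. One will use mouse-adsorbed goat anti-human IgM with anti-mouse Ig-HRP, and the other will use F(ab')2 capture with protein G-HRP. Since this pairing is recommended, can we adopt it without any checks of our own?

Most people would start by running both plates and keeping only the double positives. That can lose useful IgG, and it tells you little about your reagents. With this capture and anti-mouse Ig detection, IgM-secreting clones score positive despite adsorption, so a disagreement between the plates needs explaining.

1. Put irrelevant mouse IgM and IgG through both assays at supernatant-like concentrations, with and without lysate. The IgM reveals false signal that an IgG control would miss.
2. Confirm that the protein G plate has the F(ab')2 coat, because protein G binds intact goat IgG. Expect every IgM clone to disappear on this plate, including true binders.
3. Retain the anti-mouse Ig plate, because it covers the mouse subclasses better.
4. Isotype hits from either plate before discarding any. A well seen only with anti-mouse Ig may contain IgM or an IgG that protein G detects weakly.
5. Retest the hits without lysate, since binding to captured antigen should require it. Send the lysate-dependent IgG clones on to specificity testing.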